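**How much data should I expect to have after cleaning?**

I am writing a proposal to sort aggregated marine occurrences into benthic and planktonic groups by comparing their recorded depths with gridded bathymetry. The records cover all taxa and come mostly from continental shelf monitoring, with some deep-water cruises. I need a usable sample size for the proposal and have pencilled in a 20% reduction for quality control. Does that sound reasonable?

**Best answer:** The words "mostly from continental shelf monitoring" matter most. With such data, rejecting everything deeper than its pixel can cost nearer half of the records that have depths. Benthic labels may make up only about a twentieth of what remains. A plausible but untested explanation is that bottom samples need only a slight error to fail, taking every species at the station with them.

Not everyone sees such losses, so base your proposal on a random draw from your download. Count entries without depth first, keeping them for coverage. If half lack depth, you may classify only a quarter overall.

Next, exclude entries that report depths beyond a shelf-break contour, say 500 m, but lie on its shallow side. That loss is likely to be below 1%.

Finally, take recorded depth minus pixel depth, both positive downward. Differences within the reported depth accuracy are benthic, more negative ones are planktonic, and more positive ones get flagged and stored. Quote the contour and pixel losses individually. Test wider tolerances without promising that they will rescue most records.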